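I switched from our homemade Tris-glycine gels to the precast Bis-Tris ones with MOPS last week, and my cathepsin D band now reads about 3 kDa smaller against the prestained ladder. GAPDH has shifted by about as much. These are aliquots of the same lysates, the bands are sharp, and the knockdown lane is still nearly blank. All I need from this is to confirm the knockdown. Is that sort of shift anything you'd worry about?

No, I wouldn't worry about that. A shift of a few kDa is normal when you move from Tris-glycine to Bis-Tris with MOPS. The dyes on prestained markers affect their migration differently depending on pH and buffer, so the same ladder has different apparent sizes in each system. GAPDH moving by about as much fits that, and a sharp band that nearly disappears in the knockdown lane is good evidence that you're still looking at cathepsin D.

Provided GAPDH is comparable between lanes, your knockdown is confirmed and there's no need to rerun it. For the figure, label the markers using the manufacturer's values for Bis-Tris with MOPS, usually on the ladder's datasheet, and note the gel system in your methods.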